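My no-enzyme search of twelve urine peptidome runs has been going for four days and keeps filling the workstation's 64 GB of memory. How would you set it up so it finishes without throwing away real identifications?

I'd stop it and rerun in FragPipe with MSFragger, splitting the database. The memory is almost certainly going on the index of candidate peptides, and splitting lets you search the same candidates in pieces that fit.

Start from the nonspecific peptidome workflow, with reviewed canonical human Swiss-Prot plus contaminants and decoys. Give it about 50 GB, set 16 database splits and keep the files on a local SSD with plenty of free space. Use lengths of 7 to 50 residues and masses of about 600 to 6,000 Da. For high-resolution data, 10 ppm precursor and 20 ppm fragment tolerances are sensible. Only set carbamidomethylation if you alkylated. Time one file first, and double the splits if memory still fills.

Variable modifications are what multiply the search, but urine is rich in collagen fragments, so dropping hydroxyproline would cost you many real identifications. I'd handle that in two passes. First, search the full database with only methionine oxidation and N-terminal pyroglutamate, at most two per peptide. Then build a small database from every protein found in any run at a relaxed threshold, adding all the collagens and known urinary precursors such as uromodulin and fibrinogen. Search that with proline oxidation too, allowing up to five modifications per peptide. Use the same database for all twelve runs.

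Selecting proteins from the same data can make the FDR optimistic, so carry forward proteins whose decoys passed the first threshold too, keeping target and decoy pairs together. Alternatively, build the small database from published urine proteomes, which avoids that bias. Rescore with MSBooster and Percolator and filter at 1% peptide FDR. Turn off the protein-level filter, which can discard good peptides.

If you must keep your current software, use the small database and search one file at a time, combining results before FDR filtering. Whichever route you take, check the length distribution afterwards, and raise the limit if identifications crowd against it.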